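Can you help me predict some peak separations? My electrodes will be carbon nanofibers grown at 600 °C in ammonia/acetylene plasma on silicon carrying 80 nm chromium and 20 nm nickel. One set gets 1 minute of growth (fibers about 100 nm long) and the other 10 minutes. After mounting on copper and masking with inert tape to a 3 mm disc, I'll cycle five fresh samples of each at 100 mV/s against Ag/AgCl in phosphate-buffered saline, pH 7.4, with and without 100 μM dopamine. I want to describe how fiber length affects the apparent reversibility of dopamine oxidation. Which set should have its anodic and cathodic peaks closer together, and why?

I'll work upwards from the substrate, since solution could reach the metals beneath a 100 nm forest. Could they oxidize dopamine themselves? Chromium passivates, and after hot ammonia/acetylene plasma it will probably carry nitride, carbide or carbon as well as oxide. Nickel breaks into catalyst particles, largely carbon-wrapped at the fiber tips, and its familiar oxyhydroxide catalysis needs alkali and higher potentials. Phosphate at pH 7.4 favors passivation. To set the peak positions, these surfaces would have to rival defect-rich carbon near 0.2 V, which seems unlikely even on the short samples. Any redox peaks of their own would appear in the blanks.

Next I wonder about the mounting. Copper would corrode in chloride if the tape leaked, but that too would be obvious in the blanks. The silicon and contact add resistance, and I estimate currents of roughly 5–20 μA, so 100 ohms would add only 1–4 mV to the separation. It would take around a kilohm or more to threaten the ranking, which is unlikely with a sound contact.

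That leaves the carbon. Ten minutes should give fibers several times longer, perhaps approaching a micrometre. Both forests are much thinner than the diffusion layer, which spans tens of micrometres, so a similar dopamine flux is shared among more reaction sites on the longer fibers and needs less overpotential. The carbon also adsorbs dopamine and its quinone, and a surface-bound couple gives more closely spaced peaks. Trapped solution adds little, since a micrometre of liquid holds only a few percent of the dopamine that diffusion supplies.

I expect the 10-minute set to have the smaller separation, moving towards the roughly 30 mV two-electron reversible value, or below it if adsorption is strong. I'd describe that as greater apparent reversibility from increased carbon area and adsorption, which need not mean faster intrinsic electron transfer.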